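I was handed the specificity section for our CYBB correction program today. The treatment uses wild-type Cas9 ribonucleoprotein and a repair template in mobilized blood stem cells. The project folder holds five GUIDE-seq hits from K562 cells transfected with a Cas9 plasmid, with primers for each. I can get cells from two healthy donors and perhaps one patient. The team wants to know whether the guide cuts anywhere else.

Using just those primers is tempting, since plasmid exposure lasts longer. But what would five negatives tell me? K562 cells may favor different sites, and rare cuts can escape tagging. I could clear all five and still overlook editing in the stem cells.

I need a second source of candidates. I'll run COSMID, permitting three mismatches or fewer in the 19 bases next to the PAM, and order primers for everything new, even loci that looked untouched in K562.

The essential job is deep sequencing both lists in stem cells treated exactly as we intend clinically. Each donor's unedited cells will give me site-by-site background. Anything marginal must recur in another donor, ideally the patient too.

If something holds up, I'll try high-fidelity Cas9 and remeasure it, together with target indels, template integration and viability.

My write-up will give the origin of the candidates, the count tested per enzyme and our detection floor. Evidence on such misses is slim, so I may find none. I also can't exclude sites outside the panel or large lesions that short amplicons miss.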